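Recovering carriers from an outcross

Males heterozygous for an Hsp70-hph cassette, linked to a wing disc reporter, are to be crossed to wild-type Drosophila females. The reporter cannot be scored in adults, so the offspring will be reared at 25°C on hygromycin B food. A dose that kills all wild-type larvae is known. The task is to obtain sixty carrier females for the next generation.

Plan to heat shock. Basal Hsp70 expression can suffice for G418, puromycin and blasticidin yet leave hph carriers unprotected, and lowering the dose risks escapers. Submerge vials three-quarters in 37°C water for 30 minutes on days 1, 3, 5 and 7 after setup.

The hygromycin evidence covers one insertion, and requirements vary by site, so first test the cross and non-carriers across doses, with and without heat. Choose the lowest dose that kills all non-carriers while the cross yields about half as many adults as equally heated vehicle controls.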